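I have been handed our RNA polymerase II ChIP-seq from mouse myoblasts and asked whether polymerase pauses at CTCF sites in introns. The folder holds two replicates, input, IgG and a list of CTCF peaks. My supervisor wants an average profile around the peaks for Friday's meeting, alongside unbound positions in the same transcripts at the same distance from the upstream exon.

A bump won't settle this. Input alone can rise two- to threefold here, even after mappability correction and with IgG and unbound positions flat. I'll profile matched input at both site sets, calculate R = (ChIP/input at CTCF)/(ChIP/input at controls), and run Fisher's exact test on each bin's four counts. Near one means no detectable enrichment. Above one still wouldn't establish occupancy, especially near active promoters or in highly transcribed genes. I'd check for an input dip, then seek independent confirmation from a coincident sense-strand GRO-seq peak.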